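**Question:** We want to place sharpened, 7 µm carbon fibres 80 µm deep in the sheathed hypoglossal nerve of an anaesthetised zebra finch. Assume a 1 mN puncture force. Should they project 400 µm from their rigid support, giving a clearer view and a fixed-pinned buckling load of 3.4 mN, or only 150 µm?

**Best answer:** Most people would worry about the shorter fibre's reach, but 150 µm covers your depth with room to spare. What matters more is that your strength estimate needs a pliant cylinder to anchor the tip. Any slender rod loses most of its load capacity once its leading end can move sideways.

If the fibre glances off the nerve or rolls it, your 3.4 mN falls towards 0.4 mN, and you lose channels to fibres that never enter. Such movement probably explains why pointed probes buckle on cat ganglia despite generous margins. In finch nerve it remains a suspicion.

Compare the options as fixed-free columns, using an effective length factor of K = 2, which divides the pinned loads by about eight. Only what remains above the puncture force counts as margin. The 150 µm fibre still carries about 3 mN, so choose it, and film repeated entries into fresh nerve at your surgical angle to check that it goes in without bowing.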